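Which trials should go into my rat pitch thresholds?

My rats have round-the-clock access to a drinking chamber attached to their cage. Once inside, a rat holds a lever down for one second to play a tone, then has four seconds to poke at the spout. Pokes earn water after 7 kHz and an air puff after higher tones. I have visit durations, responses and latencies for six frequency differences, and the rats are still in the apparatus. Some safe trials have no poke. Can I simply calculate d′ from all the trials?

**Best answer**

Yes, use them all. Counting everything causes trouble when merely entering a chamber starts the tone. Animals that dart through without wanting water then get scored as withholding, which inflates false alarms and thresholds, and a duration cutoff can help.

Your rats have to hold a lever before any tone plays. A passing visit therefore never becomes a trial. A rat that requests a tone and promptly leaves may well be rejecting it, so trimming short visits would throw away the decisions you want to measure.

The standard calculation applies:

1. Group the lever-initiated trials by rat and frequency difference, pairing punished trials with safe trials from the same days.
2. Score no poke within four seconds as a hit after a punished tone and as a false alarm after 7 kHz. Your pokeless safe trials belong in that second count.
3. Obtain the hit rate H and false-alarm rate F using (trials without a poke + 0.5)/(trials + 1). The adjustment keeps perfect performance from producing an infinite score.
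4. Work out d′ = z(H) − z(F), with z being the standard normal quantile function.
5. Plot d′ against frequency difference for each rat, and interpolate where it passes through 1. If it never does, report that the threshold lies outside your tested range.
6. Plot the criterion, −[z(H) + z(F)]/2, alongside it. Animals tend to grow more cautious as the tones become similar, which makes this value more negative.
7. Compare poke latencies between tones. Hesitation before punished pokes suggests that a rat notices a difference even when it fails to hold back.
8. After the hardest difference, run an easy one again. A return to good performance shows that the rats were still working by the rule.

In your methods, state that the lever hold initiated each trial and that every trial was analysed.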